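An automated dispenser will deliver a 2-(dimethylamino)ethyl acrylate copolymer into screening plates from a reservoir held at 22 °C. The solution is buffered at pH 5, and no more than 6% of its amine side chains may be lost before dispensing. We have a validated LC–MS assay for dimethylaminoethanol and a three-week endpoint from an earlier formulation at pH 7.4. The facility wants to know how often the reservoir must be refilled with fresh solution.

The refill interval will rest on early and late rates measured at pH 5. We will not extrapolate from the existing endpoint. Proportionality to hydroxide predicts a 250-fold slowdown between these pH values, but this kind of polymer slows only about six- or sevenfold at first and about twentyfold later. Neighbouring amines may be responsible, although that is unproven. A three-week average also conceals the fast opening phase, which matters greatly for a small allowance.

1. We will fill the reservoir with the actual formulation and sample immediately, at 2, 4, 8 and 24 hours, and then daily for at least a week. Each sample will be separated from polymer and assayed promptly so that it does not keep reacting in the autosampler.
2. We will record pH at every sampling. The polymer is itself a buffer, so if the pH moves we will strengthen the phosphate or citrate–phosphate buffer and restart.
3. We will divide moles of free dimethylaminoethanol by the original moles of amine side chains to obtain x. With x0 as the first reading, the budget is B = −ln(0.94) + ln(1 − x0), or at most 0.062.
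4. We will plot −ln(1 − x) against time and fit two joined lines with slopes k1 and k2. The data will determine the breakpoint t1, which we expect near one day.
5. Using upper confidence bounds on both rates, we will set the interval to B/k1 if B ≤ k1·t1, and otherwise to t1 + (B − k1·t1)/k2.
6. We will age a separate batch for that interval and confirm that it passes.

For provisional scheduling, a k1 of roughly 0.016 per day gives a conservative interval of just under four days. That is only a starting estimate for dilute solutions at this temperature. A change in temperature or the addition of charged comonomers will require new measurements.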